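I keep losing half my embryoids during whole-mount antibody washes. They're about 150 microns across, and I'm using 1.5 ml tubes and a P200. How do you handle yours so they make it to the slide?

Put them in a small mesh basket and move that between wells of a 24-well plate, since they're most likely disappearing during aspiration or sticking to plastic. A 40 to 70 micron mesh will retain yours.

If you'd rather keep the tubes:

- Precoat tubes and tips with 1% BSA, and include 0.1% Tween 20 or Triton in washes.
- Let them settle for five minutes, or spin at 100 g for one minute.
- Leave 50 to 100 µl behind and add an extra wash to compensate.
- Collect the washes in a dish and check under a dissecting microscope for strays.

For mounting, use a coated, wide-bore tip and a roughly 200 micron spacer so the coverslip doesn't crush them. Remove excess buffer under the microscope before adding mountant.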